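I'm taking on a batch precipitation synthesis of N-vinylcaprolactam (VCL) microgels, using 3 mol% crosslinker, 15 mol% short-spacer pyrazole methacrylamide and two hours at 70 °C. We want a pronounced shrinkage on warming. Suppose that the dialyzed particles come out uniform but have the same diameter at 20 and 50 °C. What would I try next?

The property we want belongs entirely to the slower of two competing monomers. Since a fast monomer can finish making particles without its partner, a missing property may mean a missing ingredient. My instinct would be to blame a stiff network and cut the crosslinker, but that would waste batches if there were no VCL to loosen.

With this comonomer and feed, VCL can indeed be almost wholly excluded, probably because pyrazoles beside the backbone make the chains too hydrophobic. Uniformity is no reassurance.

I'd first look for poly(VCL) by proton NMR in deuterated chloroform, quantifying pyrazole in a weighed, dried sample against benzyl benzoate. If VCL is lacking, I'd change to a long-spacer pyrazole methacrylate, which tracks its feed at 5–15 mol%. If the short spacer is essential, I'd add it about three minutes after starting VCL and crosslinker. That removes only part of the excess, so I'd recheck composition, along with shape and shrinkage.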